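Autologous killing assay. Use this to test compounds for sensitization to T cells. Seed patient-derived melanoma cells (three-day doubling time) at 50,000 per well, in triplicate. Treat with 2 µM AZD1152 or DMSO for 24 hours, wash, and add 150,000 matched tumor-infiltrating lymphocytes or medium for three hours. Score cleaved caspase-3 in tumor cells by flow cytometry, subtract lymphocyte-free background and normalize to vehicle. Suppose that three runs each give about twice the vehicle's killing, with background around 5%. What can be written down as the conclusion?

The lymphocyte dose is fixed, but the targets are counted before treatment. AZD1152 inhibits Aurora B and blocks cell division, so treated wells could hold fewer tumor cells and have a higher effector-to-target ratio when the lymphocytes arrive.

The doubling time limits this effect. In 24 hours, vehicle cells increase by a factor of about 1.26, from 50,000 to roughly 63,000. Even complete arrest would therefore only shift the ratio from about 2.4:1 to 3:1. The fraction killed generally rises no more than proportionally with that ratio, so this could contribute at most roughly 1.26-fold, well short of twofold. Explaining the whole effect would require treated wells to hold only half as many targets as controls, meaning that over a third of the seeded cells had been lost in a day. Background apoptosis of around 5% gives no sign of such loss. That background is also subtracted, and washing leaves little drug to act on the lymphocytes.

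The conclusion can be recorded as follows: pretreatment with 2 µM AZD1152 for 24 hours sensitizes this patient-derived melanoma line to killing by autologous tumor-infiltrating lymphocytes, giving about twice the vehicle level of lymphocyte-dependent caspase-3 cleavage in three runs. Reduced proliferation is too small an effect to account for the increase.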